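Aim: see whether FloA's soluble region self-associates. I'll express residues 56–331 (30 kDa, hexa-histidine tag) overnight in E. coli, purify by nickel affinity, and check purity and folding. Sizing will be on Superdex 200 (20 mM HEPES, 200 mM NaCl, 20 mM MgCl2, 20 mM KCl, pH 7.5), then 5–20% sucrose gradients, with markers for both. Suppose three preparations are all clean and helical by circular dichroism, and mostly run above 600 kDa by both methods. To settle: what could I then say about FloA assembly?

Gel filtration responds to hydrodynamic size, while sedimentation depends on mass and friction. An elongated 30 kDa monomer could elute early, but would sediment slowly and remain near the top of the gradient. Agreement above 600 kDa therefore requires a truly large particle.

The histidine tag could promote association, particularly through leached nickel. However, tags usually cause modest effects such as dimerisation, whereas this result needs most of the protein in particles of roughly twenty or more subunits. Magnesium binds histidine weakly, the tag is largely uncharged at pH 7.5, and the salt screens weak electrostatic contacts. The tag is an unlikely driver.

Misfolded aggregates could also give both signals. Reproducibly clean, soluble, helical material argues against that, although circular dichroism cannot establish a uniform architecture. Large assemblies are also expected of flotillin-family proteins, with their SPFH domains and coiled coils.

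The supported conclusion is that FloA residues 56–331 self-associate into large oligomers in vitro, without needing the N-terminal membrane anchor. The data would not fix a subunit number, since Superdex 200 resolves poorly above 600 kDa, or establish the size of assemblies in cells. Multi-angle light scattering and electron microscopy would be the next steps for defining mass and shape.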